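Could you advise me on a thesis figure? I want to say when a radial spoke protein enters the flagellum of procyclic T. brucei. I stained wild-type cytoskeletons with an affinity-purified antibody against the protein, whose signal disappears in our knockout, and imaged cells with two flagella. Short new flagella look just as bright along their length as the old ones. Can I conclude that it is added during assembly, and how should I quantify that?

Yes, that is the right reading. Matching brightness can mislead when it comes from a C-terminal fusion, because tagging can make a late protein arrive early, possibly by replacing the gene's 3′ untranslated region or altering the protein's contacts. You stained wild-type cells with a specific antibody, so both gene and protein are unmodified and you are already seeing native timing. Go ahead with the ordinary measurement.

1. Use unsaturated images of cells with two flagella, and take the posterior flagellum as the new one.
2. Trace each axoneme where it lies clear of the other, subtract nearby background, and divide the summed signal by the traced length.
3. Divide the new flagellum's value by the old one's within each cell, which cancels cell-to-cell differences in staining.
4. Plot that ratio against the full length of the new flagellum, leaving out stubs too small to measure reliably.

If the points stay near one from short flagella to long ones, report that the protein is incorporated as the axoneme assembles. You need no additional cell lines for this figure.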